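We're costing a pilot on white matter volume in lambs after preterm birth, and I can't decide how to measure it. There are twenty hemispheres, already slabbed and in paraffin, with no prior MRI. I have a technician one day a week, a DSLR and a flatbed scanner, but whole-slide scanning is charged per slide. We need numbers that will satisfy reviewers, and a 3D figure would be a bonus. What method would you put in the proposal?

I'd propose Cavalieri point counting on myelin-stained sections scanned on your flatbed. It's standard stereology that reviewers know, and it needs no slide scanner.

Take 10 to 15 evenly spaced coronal levels per hemisphere with a random start. One section from the same face of each slab will do if that gives enough levels; otherwise, sample at fixed depths through the blocks. Stain with Luxol fast blue and cresyl violet, and scan at 1200 to 2400 dpi. Preterm white matter may be poorly myelinated, so define it by anatomical boundaries, or you could mistake pallor for lost volume.

Overlay a randomly placed grid in Fiji, aiming for about 200 white matter hits per hemisphere. Volume is total hits times area per point times level spacing. Count blind to group, report the coefficient of error (aim for about 5 percent), and have a second person recount five hemispheres.

Shrinkage is the likeliest objection, since it may differ between groups. Use spacing and areas from the same processing stage, correct against any earlier slab photographs or weights, and also report white matter as a fraction of hemisphere volume.

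Budget for 200 to 300 slides and roughly 20 to 25 technician days, or about six months, checking that estimate on two hemispheres. For the 3D figure, take serial DSLR blockface photographs of one hemisphere per group, since doing all twenty would swamp your technician.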